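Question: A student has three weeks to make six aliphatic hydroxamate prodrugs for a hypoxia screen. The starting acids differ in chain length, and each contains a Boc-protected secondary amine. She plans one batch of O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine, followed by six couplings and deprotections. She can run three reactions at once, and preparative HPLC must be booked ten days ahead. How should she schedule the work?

Model answer: Every branch of this timetable depends on a single shared intermediate. If such a stock deteriorates, all the branches suffer together, and differences in waiting time can masquerade as differences between substrates. Its stability must therefore be settled before any dates are fixed.

This hydroxylamine is unstable, unlike several of its arylmethyl relatives. She could reach her HPLC booking with little to purify, or wrongly blame chain length for the failures. Because the rate and mechanism of decomposition are unknown, no safe holding time can be assigned, and even fresh batches cannot be assumed to work.

She should organise the weeks around making the six protected hydroxamic acids and alkylating them. In week one she prepares the chloromethyl nitroimidazole, a potent alkylator, and converts the acids in two sets, allowing an hour with carbonyldiimidazole and 18 hours with hydroxylamine hydrochloride. Week two is for alkylation, which takes 20 minutes with sodium hydride in dry DMF at −5 °C, then 18 hours with the chloride at room temperature. The runaway hazard requires small, unheated batches. Deprotection and HPLC go in week three. Since the 70–85% alkylation yield comes from a cinnamic substrate, week two should open with pilots at 1.0–1.1 equivalents each of base and chloride.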